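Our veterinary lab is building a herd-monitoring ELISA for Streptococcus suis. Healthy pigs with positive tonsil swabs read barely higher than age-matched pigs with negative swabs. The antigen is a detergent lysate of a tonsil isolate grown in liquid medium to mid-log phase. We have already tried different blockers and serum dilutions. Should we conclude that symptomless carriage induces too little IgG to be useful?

That would be premature, because you have only tested antigen from free-floating cells. In the related pneumococcus, colonizing bacteria form biofilms with a different protein profile, and broth lysate can miss much of the resulting antibody. The evidence there is narrow, so treat it as a possibility to check in pigs.

Begin by screening your isolates. Stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve in acidified ethanol, and read at 595 nm. Take a strong biofilm producer forward, as a poor one is unlikely to improve anything.

From that isolate, prepare matched lysates of washed biofilm and mid-log cells. Equalize detergent, keep it low, and coat both at 2 µg/mL. Assay all your sera side by side, ideally including known unexposed pigs, since negative swabs do not exclude earlier carriage.

After background subtraction, compare the groups on each antigen. If carriers rise on biofilm lysate while unexposed pigs remain low, your original coating was understating their response. If everyone rises, investigate nonspecific binding or cross-reactivity.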